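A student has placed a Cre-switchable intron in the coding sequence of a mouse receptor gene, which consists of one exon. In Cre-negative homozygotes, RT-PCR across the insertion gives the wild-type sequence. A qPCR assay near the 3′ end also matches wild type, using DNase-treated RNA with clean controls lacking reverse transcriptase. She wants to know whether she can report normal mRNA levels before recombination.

A distant assay counts intact transcripts plus any defective ones containing its target. Defective ones arise when an inserted donor joins the next native exon, discarding the host exon's remainder. That varies between alleles, at an unknown frequency, so internal-exon insertions need their downstream junction measured.

Such joining requires a downstream acceptor, which a one-exon gene does not supply. The skipped term therefore drops out, and her sequencing confirms clean cassette removal. She can calculate 100 × 2^(−ΔΔCt) from the existing assay and report normal mRNA levels.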